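When you track mouse cheek tumors with calipers, it is natural to treat 100 mm³ as an established tumor and use that reading for enrollment, group balancing and fold-change. But readings near 100 mm³ often correspond to almost no tumor on CT. Calipers nearly always read above CT below about 200 mm³ and below CT at larger sizes, so expect them to register only about 60% of a change in CT volume.

This holds for irradiated P029 buccal tumors followed by one measurer who can see earlier values. Whether it extends to other laboratories or to serial readings of unirradiated tumors isn't established. Single-session readings of mostly untreated MOC2 tumors can match CT, but that is known for only one measurer, and others read higher. Calipers probably remain a reasonable default on the flank, where normal tissue is less likely to hide the tumor.

The likely reasons are that small tumors lie within cheek muscle, so calipers capture normal tissue, that the volume formula ignores thickness, and that expectation shapes the reading. Caliper errors can rise and fall with the cohort's average reading for the day. Whether blinding or duplicate readings remove the offset isn't established.

For repeatable volumes, use cone-beam CT with automated left-right comparison of the head. Caliper volumes can vary far more between people than CT volumes do between scans, especially for small tumors. Scanning up to five mice together takes about as long as using calipers, excluding setup. You need anesthesia, a scanner, one-sided tumors and probably some code adaptation, and segmentation occasionally fails. CT's absolute accuracy isn't established, so a near-zero scan does not prove that a mouse is tumor-free.

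Before relying on a caliper baseline, check it in your own model.

1. Shuffle vehicle-injected mice together with mice at your usual enrollment stage.
2. Have someone blind to implantation status and earlier values measure each cheek twice, reshuffling between rounds and recording zero when no tumor is palpable.
3. Compare the two groups' readings.

If the readings separate reproducibly, blinded caliper readings may serve for enrollment, but check them against imaging before calculating fold-change. If they overlap, first try imaged baselines for randomization and fold-change, although a gain in group balance or treatment-effect estimates isn't established.

If they overlap and you have no scanner, first try randomizing on a fixed day after implantation, dropping fold-change, and comparing later absolute volumes or time to a large size threshold. The benefit of this design isn't established, large tumors still read low, and shape changes could mimic volume changes. Enroll on a 100 mm³ reading only if your blinded measurer can tell it from a cheek with no tumor.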